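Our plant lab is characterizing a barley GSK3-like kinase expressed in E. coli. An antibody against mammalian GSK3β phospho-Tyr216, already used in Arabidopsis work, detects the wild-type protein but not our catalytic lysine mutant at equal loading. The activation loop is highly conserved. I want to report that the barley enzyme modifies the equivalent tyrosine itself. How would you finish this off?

A catalytically dead kinase loses all its autophosphorylation, so an antibody binding other phosphotyrosines would give exactly your pattern. Conservation and use in Arabidopsis cannot exclude that. At present, report tyrosine autophosphorylation at an unidentified residue.

Replace the loop tyrosine with phenylalanine, express all three proteins together, and probe with your antibody, general anti-phosphotyrosine and a total-protein antibody. Name the site if the new mutant loses your band while still autophosphorylating elsewhere. If the band remains, or all phosphotyrosine vanishes, map the wild-type protein by tandem mass spectrometry.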